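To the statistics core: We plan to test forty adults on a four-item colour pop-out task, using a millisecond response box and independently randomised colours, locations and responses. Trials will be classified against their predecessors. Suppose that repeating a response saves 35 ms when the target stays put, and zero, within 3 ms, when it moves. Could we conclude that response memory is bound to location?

Your interval would describe one delay, whereas your conclusion covers them all. However precisely an absence is measured, it applies only to the time at which you looked. You could say that the immediately preceding response transfers negligibly, but "bound to location" might deny transfer that is sitting in your own files.

Responses from two or more trials back can help at other locations even when the latest one doesn't. This is unexplained and rests on limited evidence, so it needs testing. Send us the unfiltered sequences, and we'll fit lags one to eight jointly. Specify beforehand an older window and the smallest meaningful benefit. We'll compare strict, complete and distance-graded transfer by AIC, and support strict specificity only if the different-location estimates exclude that benefit both at lag one and in the older window.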